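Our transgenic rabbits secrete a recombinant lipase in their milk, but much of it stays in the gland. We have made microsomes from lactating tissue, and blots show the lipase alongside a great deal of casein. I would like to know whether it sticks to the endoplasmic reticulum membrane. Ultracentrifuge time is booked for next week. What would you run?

In vesicles packed with casein, even a soluble protein can stay behind after the standard pH 11.2 carbonate wash and then float with the membranes. This happens despite added saponin, DTT and 1 M KCl, so your lipase could be wrongly scored as attached.

I would break up the casein micelles during permeabilisation. Bring 100 µg of microsomal protein to 250 µl in HEPES-KOH (25 mM, pH 7.4) with EDTA (20 mM), NaCl (150 mM), DTT (5 mM), Tween 20 (0.3%) and saponin (0.1%). Include protease inhibitors and stay at 4°C. Wait 30 minutes, collect the membranes at 110,000 g for an hour, and wash them. Load them in 60% sucrose beneath 40% and 10% steps, then run for 15 hours at 35,000 g.

The case for this recipe is qualitative and limited to rat, so check it for rabbit and your cargo. Probe the supernatant, gradient and pellet, with unpermeabilised microsomes in parallel. You want calnexin floating and virtually all protein disulfide isomerase released. Lipase that still floats is then probably membrane-associated, through either lipid or another protein.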